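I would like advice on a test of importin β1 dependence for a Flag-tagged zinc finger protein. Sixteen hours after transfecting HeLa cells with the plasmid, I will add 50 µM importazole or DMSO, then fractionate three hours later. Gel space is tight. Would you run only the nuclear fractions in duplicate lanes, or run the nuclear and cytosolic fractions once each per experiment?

What catches my eye is that your protein comes from a transient transfection. In that setting, three hours of importazole can take signal out of the cytosol as well as the nucleus. Duplicate nuclear lanes could not separate poorer import from having less protein overall.

Spend the lanes on both fractions, across three independent transfections. Normalize nuclear Flag to lamin A and cytosolic Flag to GAPDH, then work out (nuclear drug/DMSO) ÷ (cytosolic drug/DMSO).

Make room, on a second gel if necessary, for an identically treated non-nuclear Flag protein and for whole lysates of both constructs, read against a total-protein stain. Experience differs from lab to lab, and you cannot assume the control tracks your protein. Count viable cells too, since 50 µM may be toxic. If counts or totals plunge, try a lower dose first.

Should your total increase or part ways with the control's, normalize to it and confirm under the microscope. Should both decline together, claim impaired import only if your quotient is reliably under one and the control has no equivalent nuclear decrease.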